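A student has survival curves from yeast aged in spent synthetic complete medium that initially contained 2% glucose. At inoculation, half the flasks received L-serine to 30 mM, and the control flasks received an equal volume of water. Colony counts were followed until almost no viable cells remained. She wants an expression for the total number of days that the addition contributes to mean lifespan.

The area under each normalized survival curve estimates mean lifespan. Write this as B, the untreated lifespan, plus the effect of whatever was added. Serine flasks give B + S and controls give B + C, so their difference is S − C.

This would underestimate S if the control prolonged survival, as D-serine can at 10–30 mM. Here the controls received only water, so they define the untreated baseline and C = 0.

Ordinary subtraction is therefore correct: S = mean lifespan with serine − mean control lifespan. She should report it with a confidence interval calculated across flasks.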